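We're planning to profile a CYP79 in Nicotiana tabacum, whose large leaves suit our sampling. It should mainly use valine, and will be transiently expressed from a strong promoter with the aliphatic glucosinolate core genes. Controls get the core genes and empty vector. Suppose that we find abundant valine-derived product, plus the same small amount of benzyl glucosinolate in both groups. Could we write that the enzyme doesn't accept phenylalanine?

That sentence would rest on the host making the same contribution with and without your enzyme. But a background that passes through the pathway under study is exposed to whatever else you send down that pathway. One source may recede as another appears, leaving the reading unchanged.

In the related N. benthamiana, a strong valine-using CYP79 can make the benzyl background undetectable. Competition is a reasonable guess at the cause, and the observations are few, so for your tobacco this is a suspicion to test. If it holds, all the benzyl glucosinolate in your candidate leaves might be the enzyme's, and you would be denying a real activity.

I would call that outcome unresolved. To learn whether your host's background moves, add a group expressing CYP79D2, which uses valine and isoleucine, with the same downstream genes and dose of every strain. Present unsubtracted values for all three groups, with detection limits.

If the background holds steady beside comparably active CYP79D2, subtraction is defensible, and you can report no detectable phenylalanine use under these conditions. If it disappears, your candidate's persisting signal suggests weak activity, which you should check by measuring oxime from microsomes supplied only with phenylalanine. Either way, the profile belongs to the enzyme and pathway together, so repeat with the aromatic core genes before excluding the substrate.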